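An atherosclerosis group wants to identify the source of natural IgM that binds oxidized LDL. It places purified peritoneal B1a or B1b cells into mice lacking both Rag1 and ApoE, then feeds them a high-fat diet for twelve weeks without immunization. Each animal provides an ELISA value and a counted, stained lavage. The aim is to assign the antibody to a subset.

A contaminant starting at fraction p, with an R-fold expansion advantage, reaches pR/(pR + 1 − p). Hypothetically, 2% with a twentyfold advantage becomes 29%. CD5 loss would add further mixing.

Suppose IgM ≈ uA + vB, where A and B are recovered B1a and B1b numbers. Dividing by A + B merely averages the outputs u and v, while group labels ignore composition.

Therefore, obtain A and B individually for every animal (live yield × subset fraction of live cells), and plot IgM against each within groups. Findings elsewhere conflict, so test for mixing here without presuming which subset dominates.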